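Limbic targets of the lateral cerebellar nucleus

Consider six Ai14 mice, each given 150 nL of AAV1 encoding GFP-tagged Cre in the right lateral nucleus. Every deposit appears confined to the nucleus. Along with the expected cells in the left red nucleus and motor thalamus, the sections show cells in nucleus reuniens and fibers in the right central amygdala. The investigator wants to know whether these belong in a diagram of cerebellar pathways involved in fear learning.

First examine the entire right parabrachial nucleus, including its external lateral part, for direct infection. Find it by following the superior cerebellar peduncle rostrally. At one fixed exposure, compare its nuclear GFP with that of the deposit and the left ventrolateral thalamus. As an approximate guide, cells resembling the deposit took up virus directly, while dim cells fit synaptic transfer.

A confined deposit can mislead because virus apparently travels along the peduncle into the surrounding parabrachial neurons. These project to reuniens and the amygdala, and minimal Cre gives full tdTomato expression. All six mice could share the artifact.

Remove animals with substantial parabrachial infection or robust output labeling, such as dense central and basomedial amygdala fibers. In the remainder, note trace infection and ask whether the limbic signal follows it. Inspect the nearby cerebellar, vestibular, and cochlear nuclei as well.

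Support for this artifact is qualitative, with no validated cutoff, and a real projection remains possible. Keep the red nucleus and motor thalamus in the diagram, but mark both limbic regions unresolved pending retrograde confirmation.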